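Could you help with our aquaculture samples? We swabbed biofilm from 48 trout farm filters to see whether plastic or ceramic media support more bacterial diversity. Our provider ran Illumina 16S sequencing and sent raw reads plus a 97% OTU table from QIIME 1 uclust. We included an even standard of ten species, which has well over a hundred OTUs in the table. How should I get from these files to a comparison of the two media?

Use the standard to diagnose the processing, and resist filtering harder until it shows ten. Its members are plentiful enough to survive a cutoff that would remove many real biofilm organisms.

Begin by removing PhiX and other non-16S reads and reclustering. Drop OTUs with one or two reads overall, then provisionally those under 0.005% of the total.

Check that all ten species appear, and align pieces of the extras to their references. Sequences stitched from different members are chimeras, while matches to your biofilms suggest cross-contamination. If a several-fold surplus remains, investigate contamination and move every sample to UPARSE, mothur or a denoiser. This will probably help most, because uclust can leave hundreds of false OTUs where those usually leave few.

Next, hide the media labels and tabulate each sample's OTUs at cutoffs above and below 0.005%. That value is just a convention, so lower it if believable organisms abundant in a few filters are lost. Finally, rarefy to a common depth and see whether the difference between media holds across cutoffs. Report it as a relative difference, since the true richness is unknown.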